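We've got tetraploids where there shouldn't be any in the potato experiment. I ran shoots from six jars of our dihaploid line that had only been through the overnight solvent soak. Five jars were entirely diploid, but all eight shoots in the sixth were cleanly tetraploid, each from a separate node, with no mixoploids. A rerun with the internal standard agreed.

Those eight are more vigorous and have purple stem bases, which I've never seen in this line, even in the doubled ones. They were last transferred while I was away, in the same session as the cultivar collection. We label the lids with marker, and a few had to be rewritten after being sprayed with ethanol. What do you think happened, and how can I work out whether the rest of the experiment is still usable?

The sixth jar almost certainly holds one of your tetraploid cultivars, through a swapped lid, a wrongly rewritten label or a mix-up at transfer. Dihaploids can double spontaneously, but that wouldn't explain new purple pigment, and the solvent wouldn't cleanly double eight separate nodes. The experiment is probably salvageable, although the same mistake in a treated jar would look like successful doubling.

1. Set the jar aside, keep it alive and pause transfers. Photograph all the lids before anyone relabels them.

2. Ask whoever did the transfer which jars were handled, in what order, and which labels were rewritten. Check the cultivars from that session too, running flow on any weak or unusually green ones. A diploid among them would point to a straight swap.

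3. Genotype two of the odd shoots alongside trusted dihaploid stock and the candidate cultivars. Four to six SSR markers that distinguish those lines should do. Doubling adds no new alleles, so foreign alleles at several loci settle it, even if the intruder is the dihaploid's parent. If they match your line, suspect an already doubled source shoot or a treated jar labelled as a control, and check the stock's ploidy.

4. Genotype every tetraploid you intend to count or keep, plus one shoot from each jar handled in that session. Start with rewritten labels and uniformly tetraploid jars. Diploids and 2x/4x mixoploids can't have come from a tetraploid cultivar.

5. Keep jars whose identity and treatment are both traceable, and report the exclusions. Markers can't tell you which dose a jar received, so leave ambiguous ones out of the doubling rates, though their verified tetraploids are still useful plants. Your five diploid jars remain valid controls if their labels are sound.

If genotyping isn't available, grow the doubtful plants beside the references and compare pigment, flowers, tubers and light sprouts. From now on, put ethanol-proof labels on the jar bodies and have one line in the hood at a time.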